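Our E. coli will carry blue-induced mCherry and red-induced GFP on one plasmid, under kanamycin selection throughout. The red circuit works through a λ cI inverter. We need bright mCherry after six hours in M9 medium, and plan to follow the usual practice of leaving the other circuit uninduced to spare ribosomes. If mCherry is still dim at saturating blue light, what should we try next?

Plasmid loss would be most people's first guess, but continuous selection makes it unlikely. Ask instead whether your uninduced circuit is really idle. A switch that is held off by a repressor is busiest making that repressor when it appears to be resting, and the protein may hinder its neighbours. By withholding red light you keep cI high, so your attempt to spare resources could be costing you mCherry, and you might discard a perfectly good blue circuit.

Try turning the red light on. Expression from a partner with no designed cI site can fall while a cI inverter's output is off and recover when it comes on, despite the added load. Nobody knows why, and the evidence is too limited to promise you a particular gain.

Hold blue constant and divide background-corrected mCherry per OD with red by the value without it. A ratio above one points to suppression associated with the repressor, and one below points to GFP burden. Then repeat with the same red sensor lacking the inverter. If the dependence on red vanishes, the inverter is implicated, and you can either leave red on or adopt the inverter-free circuit, remembering that its light response is reversed.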